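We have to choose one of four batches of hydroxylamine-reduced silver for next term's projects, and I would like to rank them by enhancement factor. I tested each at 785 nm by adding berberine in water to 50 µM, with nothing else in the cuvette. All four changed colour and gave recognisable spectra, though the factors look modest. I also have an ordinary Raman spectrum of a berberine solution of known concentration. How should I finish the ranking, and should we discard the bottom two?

The detail that matters is 50 µM berberine with no salt. Your probe is also your aggregating agent, and that dose lies on a weak plateau, severalfold below the peak near 1 µM. The enhancement factor also counts unadsorbed molecules, so a fiftyfold excess penalises you again. Keep all four batches until you have retested them.

1. Mix 25 µL of 20 µM berberine with 475 µL of each colloid and measure immediately, in replicate.
2. Bracket this with 0.5 and 5 µM. The optimum is only roughly known, and 0.1 µM will probably show nothing.
3. Check which dose gives the strongest extinction near 700 nm. Neither your colour change nor a calculated monolayer identifies the best dose.
4. Integrate 1242-1308 cm⁻¹ and calculate (I_SERS/c_SERS)/(I_Raman/c_Raman), using matched acquisition settings.
5. Rank the batches at one shared concentration near the peak, with mixtures of equal age.

Treat differences of 5-10% as ordinary scatter. If one batch remains weak, try less berberine in a fresh portion before rejecting it.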